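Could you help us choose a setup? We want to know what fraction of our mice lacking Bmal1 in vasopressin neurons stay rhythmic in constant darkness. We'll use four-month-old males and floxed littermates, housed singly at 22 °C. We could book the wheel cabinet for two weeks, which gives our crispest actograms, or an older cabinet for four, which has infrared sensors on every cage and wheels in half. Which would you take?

You are asking whether an already fragile rhythm lasts, and your options differ in what they watch and for how long. A yes-or-no score near the detection limit can turn on either, because one output may fade while another continues, and a short record cannot show a later decline.

Your mutants usually remain weakly rhythmic under motion sensors. On wheels they begin with split, long-period activity, and most can then become arrhythmic after 10–20 days in darkness. Two weeks of running could therefore make a temporary rhythm look permanent.

Take the older cabinet, since the crisp wheel records of normal mice are no promise of a stronger rhythm in these. The loss is unexplained and not every lab agrees, so test for it in your colony. Divide each genotype between cages with and without wheels. Run chi-square periodograms on days 1–10 and 19–28 for every mouse, confirming that controls pass in those windows and that mutants still run enough to score. Then report the fraction rhythmic separately for each readout, housing group and window.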